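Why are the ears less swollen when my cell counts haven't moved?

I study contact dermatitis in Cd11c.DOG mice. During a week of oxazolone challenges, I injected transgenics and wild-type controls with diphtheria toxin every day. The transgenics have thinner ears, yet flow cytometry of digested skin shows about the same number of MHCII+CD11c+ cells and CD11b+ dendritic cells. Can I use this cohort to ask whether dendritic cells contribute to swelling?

Quite possibly, because flat totals do not establish failed depletion. Under repeated CD11c-directed dosing, CD64+ inflammatory dendritic cells can outgrow their control numbers and fill both gates while conventional cells vanish. That is known from one inflamed lung model, so test it in skin.

Exclude macrophages using several markers, and gate Langerhans cells separately. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory cells per ear. Score each as 1 − (transgenic mean / control mean). Clear conventional losses alongside an inflammatory gain mean that an effective depletion was hidden.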